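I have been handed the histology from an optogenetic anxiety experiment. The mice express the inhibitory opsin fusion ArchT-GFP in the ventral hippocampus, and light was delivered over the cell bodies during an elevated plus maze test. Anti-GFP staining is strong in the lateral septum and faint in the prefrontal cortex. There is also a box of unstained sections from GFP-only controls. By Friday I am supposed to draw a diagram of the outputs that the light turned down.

A tag fused to a membrane protein reports where that protein accumulates, and an axon can be present while carrying too little to detect. Since the light fell on cell bodies, any spikes it prevented were lost to downstream branches whether or not those branches contained opsin. I therefore cannot leave out the prefrontal arrow because its staining is faint.

The GFP-only sections are what I need. I will check that serotype, promoter, titer, volume, coordinates and expression time were comparable, and that similar hippocampal cells were labeled. Then I will stain matched target levels from both groups in one batch and image them at fixed settings. I do not know whether this particular opsin underlabels axons, and it may fill them well, so the comparison has to tell me.

If free GFP reaches further, I will draw the wider set of arrows and label them "potentially affected." If both maps favor the septum, I can say that targeting was preferential. I will not mark the cortex as spared without release measurements made with the light on and off.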